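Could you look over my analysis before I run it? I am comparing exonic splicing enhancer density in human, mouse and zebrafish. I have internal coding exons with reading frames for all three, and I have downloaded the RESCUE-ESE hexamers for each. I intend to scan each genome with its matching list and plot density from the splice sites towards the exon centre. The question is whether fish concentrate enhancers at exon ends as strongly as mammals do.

Test the lists first, because the zebrafish one could create a species difference by itself. Most of its hexamers are C-rich and A-poor, and it favours amino acids that zebrafish exons avoid near their ends. Those ends nevertheless closely resemble mammalian ones. Your scan would probably weaken or invert the fish enrichment, even after normalising to exon cores.

1. Separate each list into shared and species-specific hexamers. Compare their base composition with coding sequence and with verified enhancers, many of which are A-rich and C-poor.

2. Build a reference that uses no motifs. Trim exons to whole codons and halve them, so nothing counts twice. For each end, regress amino acid frequency on distance over codons 2 to 34. Separate the twofold and fourfold blocks of leucine, arginine and serine, making 23 groups. A negative slope means boundary preference.

3. Count each group's codons in all frames of the hexamers. Score it as (observed − expected) / standard deviation, using random sets drawn at genomic codon frequencies.

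4. Rank-correlate scores with slopes. A suitable list gives a negative value.

5. Correlate slopes between species. Where they agree, suspect any list with odd composition and a positive value in step 4.

6. If a list fails, scan all three species with the shared hexamers and again with the human list, repeating step 4 on both beforehand. Use both because the shared set is small. Report suspect motifs separately.

7. Divide matches by hexamer windows and compare each flank with the core. Keep synonymous shuffling as a conservative secondary test, since it discards signal carried by amino acid choice.

The density bias is inferred, and the replacement sets are unproven in fish, so distrust any difference that changes with the list. The unusual motifs might be assembly artefacts or real enhancers for weak splice sites. Boundary trends also have other causes, so passing these checks does not prove function.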